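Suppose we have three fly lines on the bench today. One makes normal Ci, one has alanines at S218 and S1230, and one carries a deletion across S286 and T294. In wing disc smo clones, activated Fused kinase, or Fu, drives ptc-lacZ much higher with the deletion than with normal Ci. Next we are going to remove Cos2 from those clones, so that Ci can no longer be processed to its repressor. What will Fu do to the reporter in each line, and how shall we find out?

You may want to bet on the deletion rising most. But ask what each protein has lost. Without Cos2, normal Ci should roughly double with Fu, while both mutants should stay flat or drop, perhaps by half. The deletion's impressive response occurred with Cos2 present, and Cos2 probably helps Fu work through an incomplete set of sites. Why Fu actually inhibits without it, we do not know.

So our first step is to check each allele against all reported Fu sites, including S218, S286/T294, S1230 and S1382. Remember that one deletion can remove a brake and activating sites together.

Second, we use endogenous knock-ins as the only Ci, with wild type at the same dose in every background.

Third, we establish what each protein does independently of Fu, using cos2 clones and discs without Fu kinase activity. Our deletion may start near the ceiling in cos2 clones.

Fourth, we make smo clones and smo cos2 clones, each with and without activated Fu. Divide each clone's reporter intensity by the border intensity of wild-type discs from that experiment. Then subtract the value without Fu from the value with it. Use a two-sided test, because the answer may be negative. Normal Ci must rise without Cos2, or we have not shown that the kinase works.

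Fifth, we compare the anterior-posterior border with and without Fu kinase activity. A mutant that barely responds in clones can respond well there.

Throughout, we stain full-length Ci, since a dim clone might simply contain less protein. We also score anterior Engrailed, which reveals high activity when ptc-lacZ saturates and can repress ci transcription.

Hold the prediction with some caution. Its support is narrow, relying on membrane-tethered Fu and imperfectly matched smo genotypes. Blaming S286/T294 requires point mutants, and the reversal should not be carried over to normal border signaling or vertebrate Gli.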